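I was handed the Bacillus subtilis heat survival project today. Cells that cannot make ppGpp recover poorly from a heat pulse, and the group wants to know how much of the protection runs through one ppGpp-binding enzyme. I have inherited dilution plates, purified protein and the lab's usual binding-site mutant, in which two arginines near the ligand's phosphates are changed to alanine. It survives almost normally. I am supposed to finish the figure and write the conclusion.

Plates like these can arise in two ways: the site matters little, or the mutant site still works. Removing phosphate contacts can leave the base's pocket intact, and I have no binding data to tell me which case this is.

Site 1 of E. coli RNA polymerase is my warning. Its traditional allele, β′ R362A R417A K615A with ωΔ2–5, came from low-resolution structures, spares guanine recognition and makes the site look minor in DNA damage survival. Yet β′ K615A I619A D622A Q623A, with ω intact, is nearly as sensitive as a ppGpp null. Leftover binding is a plausible explanation, though unproven. For my enzyme, targeting the base is a hypothesis I must verify.

1. I will take the best structure of the enzyme's working state, sort the contacts into base, sugar and phosphate, and mark those our mutant retains.

2. I will replace the residues that recognize and pack against guanine, along with one backbone contact.

3. Most importantly, I will measure binding for wild type and both mutants in that working state, just as Site 1 must be tested in elongation complexes. I will titrate protein against 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose and fit fraction bound = Bmax × C/(Kd + C), with C as protein concentration. If precipitation prevents saturation, my Kd will be approximate.

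4. I will check that the new enzyme remains active but ignores ppGpp, and that unrelated ppGpp responses persist in cells.

5. I will compare both mutants with wild type and the null over several heating times, sampling recovery early in case slow strains catch up.

6. I will put the new allele into the null and use exposures that leave countable survivors. Extra sensitivity would reveal a defect independent of ppGpp.

I can call this site minor only if binding is gone and survival stays high.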